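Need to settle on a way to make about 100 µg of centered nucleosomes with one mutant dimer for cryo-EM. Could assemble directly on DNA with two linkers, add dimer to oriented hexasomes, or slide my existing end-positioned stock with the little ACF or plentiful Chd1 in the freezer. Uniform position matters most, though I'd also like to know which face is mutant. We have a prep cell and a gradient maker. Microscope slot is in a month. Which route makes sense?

Add mutant dimer to oriented hexasomes made on 601 DNA that already has both linkers. The sequence sets the position, and the resident wild-type dimer strongly prefers the TA-rich side, so your mutant fills the TA-poor face.

Assemble 400 to 500 µg with roughly 1.2 dimers per tetramer, titrating at small scale first, and purify hexasomes on the prep cell. Add about twofold mutant dimer, confirm conversion on a native gel, and remove the excess on a 10 to 30% glycerol gradient. Exchange out the glycerol before freezing. Allow two weeks, and consider slightly unequal linkers to help distinguish the faces during processing.

Direct assembly is the fallback, but needs tagged dimers for purification and loses orientation. I'd skip sliding, since either remodeler leaves a spread of positions.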